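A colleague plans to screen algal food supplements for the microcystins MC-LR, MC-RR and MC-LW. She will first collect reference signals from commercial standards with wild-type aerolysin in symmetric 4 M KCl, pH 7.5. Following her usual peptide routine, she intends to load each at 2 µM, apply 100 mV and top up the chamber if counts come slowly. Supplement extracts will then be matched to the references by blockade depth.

The loading is the main thing to change. At 2 µM, MC-LR produces blockades with two levels that frequently fail to clear, and MC-LW does so at only 50 nM. Such events make poor references, and topping up risks spoiling the trace further. She should prepare MC-LR and MC-RR at 50 nM, and MC-LW at 25 nM or less.

She should also use 160 mV throughout, because MC-LW lingers and gives too few events at 100 mV. MC-RR will show two populations at the higher voltage, and both belong in its reference.

When counts are slow, she should look at the raw current. Stepped blockades call for dilution, which restores usable MC-LR and MC-LW events. If events are clean and end promptly, recording longer is worth trying.

These loadings are established for standards, so each supplement extract needs its own check. She should record it before and after dilution with salt and voltage unchanged, keeping the diluted version if a smaller fraction of events is stepped or uncleared. With those revisions, the screen should proceed.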